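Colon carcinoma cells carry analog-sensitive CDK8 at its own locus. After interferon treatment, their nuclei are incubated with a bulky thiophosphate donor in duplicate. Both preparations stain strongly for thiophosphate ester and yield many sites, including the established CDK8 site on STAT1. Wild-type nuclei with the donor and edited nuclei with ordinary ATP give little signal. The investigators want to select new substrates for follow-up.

**1. Most people would simply filter these data and pursue the hits. When would that fall short?**

It falls short when native amounts of kinase label too weakly, which can happen even in a line that is fully inhibitor-sensitive. The signs are staining close to background and missing known substrates. One would then express additional tagged analog-sensitive CDK8 in the edited cells, confirm its increased abundance and association with cyclin C, and label again.

**2. Is that extra work warranted here?**

It is not. Staining is strong, it depends on both the edited kinase and the donor, and the expected STAT1 site was recovered. Endogenous CDK8 is doing enough, and an excess could modify proteins that it normally ignores.

**3. How should the investigators choose their candidates?**

They should use the existing data, taking sites shared by both duplicates and discarding any seen in either control. They should favor those that decline when cells are inhibited, also trying a CDK8/19 inhibitor because the paralog can hide responses. Key candidates need confirmation with purified kinase, and undetected proteins remain possible substrates.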